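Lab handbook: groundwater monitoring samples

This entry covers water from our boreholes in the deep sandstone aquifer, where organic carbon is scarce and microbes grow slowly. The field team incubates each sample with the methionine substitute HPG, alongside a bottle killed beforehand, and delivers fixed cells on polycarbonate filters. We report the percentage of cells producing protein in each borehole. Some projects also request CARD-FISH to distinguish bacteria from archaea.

The signal arises when cells build HPG into protein and a copper-catalysed reaction attaches dye to it. Aquifer cells incorporate little, so inefficient coupling or high background produces false negatives.

1. Leave filters unembedded, because clicking through agarose approximately doubles background.
2. Click wedges in 300 µl of fresh mixture with 5–10 µM Alexa Fluor 488 picolyl azide for 30 minutes at room temperature, protected from light. Plain azide may find only half as many cells.
3. Wash three times in ultrapure water to clear free dye, then dry.
4. If CARD-FISH is requested, embed now in 0.1% low-melting agarose to retain cells, then permeabilise and hybridise.
5. Dry wedges cell-side down on 3% gelatine-coated slides and peel, because glass gives around a third of the membrane's background.
6. Count at least 800 DAPI-stained cells per replicate at a constant long exposure. Keep killed-control positives below 2% to limit false calls.
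7. Compare cell numbers and brightness before and after processing on spare wedges, because this sequence needs validating for groundwater.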